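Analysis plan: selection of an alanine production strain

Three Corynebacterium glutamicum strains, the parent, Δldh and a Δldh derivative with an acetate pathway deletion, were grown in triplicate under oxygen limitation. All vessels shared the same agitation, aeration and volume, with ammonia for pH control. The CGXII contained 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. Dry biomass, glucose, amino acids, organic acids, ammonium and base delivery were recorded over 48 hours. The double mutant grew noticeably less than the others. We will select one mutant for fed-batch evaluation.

Poor growth of a low-acid mutant can mislead when urea has been left out of CGXII under ammonia control. Such a strain draws less ammonia and also goes without the CO2 that urea releases, so a deficit that depends on the medium may look like a fixed redox defect. Here every vessel contained the standard 5 g/L of urea. That concern does not apply, and we will interpret growth differences as effects of genotype under these conditions, using the existing runs.

1. We will treat each vessel as one replicate and inspect the pH, temperature, stirring and airflow logs. Runs will be excluded only for documented equipment failure or contamination.
2. We will calculate growth and glucose uptake rates over the same interval for all strains, and report dry biomass at 48 hours.
3. At 48 hours, we will calculate alanine titre, yield as grams formed per gram of glucose consumed, volumetric productivity as titre divided by elapsed time, and titre divided by dry biomass. Mass balances will account for sampling and base addition.
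4. We will compare each mutant with the parent by one-way analysis of variance and Dunnett's test, showing individual vessels and 95% confidence intervals. With three replicates, small differences may remain unresolved.
5. We will tabulate lactate, acetate, succinate and other amino acids to show where carbon went, together with ammonia delivery and residual ammonium.
6. We will shortlist on product per biomass, provided that absolute titre is also competitive. If the double mutant produces poorly as well as growing poorly, it will be dropped.

The selected mutant will be compared with the parent in fed-batch using the present medium. Titre, yield and volumetric productivity will determine the final choice. The double mutant's reduced growth will be reported as a cost of the combined deletions, without assigning a mechanism from growth curves alone.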